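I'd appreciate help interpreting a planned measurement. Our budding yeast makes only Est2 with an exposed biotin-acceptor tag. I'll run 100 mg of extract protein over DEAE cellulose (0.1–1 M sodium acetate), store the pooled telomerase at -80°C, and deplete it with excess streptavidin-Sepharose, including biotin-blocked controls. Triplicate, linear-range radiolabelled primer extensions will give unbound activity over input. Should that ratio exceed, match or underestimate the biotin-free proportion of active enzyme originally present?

The ratio should match the biotin-free proportion of active enzyme, within the error of your assay.

Est2 is the catalytic subunit, and your cells make only the tagged form, so every active complex carries the tag. Those with biotin attached will bind excess streptavidin essentially irreversibly, since the tag is exposed. Those that the cell failed to biotinylate will stay in the supernatant. In the linear range, primer extension then reports how much active enzyme was left behind.

Could the DEAE column or the high salt strip biotinylated Est2 from some complexes, making it seem that only a subset had carried it? To inflate your unbound signal, those complexes would have to keep extending primers after losing the protein. That could happen with a dispensable accessory subunit, but a complex without Est2 has no reverse transcriptase and contributes to neither the input nor the unbound activity. The biotin itself is covalently attached and will survive both 1 M sodium acetate and freezing. There is also little reason for one small group on an exposed tag to alter recovery of such a large ribonucleoprotein. Losses during purification or storage should therefore reduce both forms alike, lowering your yield while preserving their proportions.

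Compare equivalent amounts of input and supernatant from the same thawed pool, allowing for dilution by the bead slurry. The biotin-blocked beads should leave close to 100% of the activity unbound, and any modest handling loss can be corrected by normalising to them. If, for example, blocked beads leave all the activity and unblocked beads leave 30%, then about 30% of the original active enzyme lacked biotin and about 70% carried it.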